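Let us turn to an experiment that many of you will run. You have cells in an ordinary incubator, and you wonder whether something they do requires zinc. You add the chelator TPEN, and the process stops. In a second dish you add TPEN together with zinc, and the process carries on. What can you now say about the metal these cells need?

You cannot yet name it. Given oxygen, TPEN steals even tightly bound copper, catching Cu(I) and keeping it as Cu(II). Fill TPEN with zinc and you stop that theft too, so either metal predicts your rescue.

Ask about copper directly. Beside vehicle and TPEN, run nontoxic doses of PSP-2, which enters cells and selectively binds Cu(I), and PSP-2 loaded with equimolar Cu(I). If only the empty form mimics TPEN, copper is implicated. If PSP-2 demonstrably lowers copper and the process continues, zinc becomes a better bet, though iron and manganese remain possible.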